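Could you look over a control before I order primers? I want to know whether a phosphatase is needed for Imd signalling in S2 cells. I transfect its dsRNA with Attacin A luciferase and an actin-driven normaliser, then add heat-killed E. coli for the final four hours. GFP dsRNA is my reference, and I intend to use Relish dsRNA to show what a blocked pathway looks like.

Most people would reach for Relish first, and here that is right. It misleads when Spätzle drives a Drosomycin reporter in S2 cells, because that Toll response can need Relish without upstream Imd signalling. Your bacteria-induced Attacin A reporter is a standard Imd readout.

Keep the design and include unstimulated GFP wells. Divide reporter by normaliser, then express each knockdown as a percentage of stimulated GFP. Evidence on Relish in Toll assays is mixed, so test it alongside MyD88 and Imd if you ever add Spätzle. For now, simply confirm that Relish knockdown brings induction near baseline.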